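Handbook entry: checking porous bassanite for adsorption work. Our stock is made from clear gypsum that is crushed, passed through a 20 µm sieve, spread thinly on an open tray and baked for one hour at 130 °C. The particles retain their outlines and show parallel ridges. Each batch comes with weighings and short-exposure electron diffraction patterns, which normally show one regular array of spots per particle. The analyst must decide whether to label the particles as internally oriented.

Preserved outlines and parallel ridges are deceptive when gypsum is baked as millimetre pieces, whose interiors apparently recrystallize at random in water that cannot get out. This stock is already fine powder when it enters the oven, so the routine reading applies.

1. Divide the percentage mass loss by 15.7. A value near one is consistent with complete conversion, whereas a loss nearing 20.9% signals soluble anhydrite.
2. Index the patterns as bassanite, because leftover gypsum and phases made by the beam can also give spots.
3. Compare several positions within each of several particles, since each pattern covers only a small area. Orientation should agree within a particle, although separate particles will point different ways.
4. If the patterns agree, label the batch as internally oriented in the particles examined. A porous particle gives a single spot array only when its crystallites are aligned.
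5. Store the batch under dry nitrogen to keep moisture from altering it. No regrinding or search for water-filled cavities is needed before release.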